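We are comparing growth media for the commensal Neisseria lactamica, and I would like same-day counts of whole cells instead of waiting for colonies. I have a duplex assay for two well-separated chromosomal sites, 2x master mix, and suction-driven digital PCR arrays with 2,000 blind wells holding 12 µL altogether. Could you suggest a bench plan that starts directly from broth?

Ordinarily you would stir the sample into master mix, but PCR reagents can lyse the closely related gonococcus and may do the same to your organism. The two sites could then land in different wells, hiding cells from the count. Rushing limits the contact without removing it.

Let the bacteria enter the array first, so later lysis leaves their DNA in place. Dilute each culture in the same PCR-compatible medium and load about 250 cells in 2.5 µL. Next, apply 8 µL of assay mix, of which 5 µL is your 2x stock. Close the wells promptly with oil and begin cycling with 10 minutes at 95°C.

From the fractions lacking site A, site B and both, calculate ln[q0/(qA × qB)], with q0 denoting both. Multiply this occupancy by well number and dilution, then divide by the suspension volume in the wells.

I cannot say how large the benefit is for N. lactamica. Before ranking media, test for washout and compare this order with premixing and colony counts across several dilutions.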